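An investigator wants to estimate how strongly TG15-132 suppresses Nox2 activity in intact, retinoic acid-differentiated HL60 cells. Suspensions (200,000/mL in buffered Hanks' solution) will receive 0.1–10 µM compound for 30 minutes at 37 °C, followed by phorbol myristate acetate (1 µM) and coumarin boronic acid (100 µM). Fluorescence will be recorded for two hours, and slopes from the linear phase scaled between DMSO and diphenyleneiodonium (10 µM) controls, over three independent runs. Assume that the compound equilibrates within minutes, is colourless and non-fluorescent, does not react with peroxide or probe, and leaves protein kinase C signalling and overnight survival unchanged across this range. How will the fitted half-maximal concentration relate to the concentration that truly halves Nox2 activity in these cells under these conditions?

The fluorescence reports hydroxycoumarin, formed when hydrogen peroxide from Nox2-derived superoxide oxidises the boronate. Anything that lowers peroxide output or intercepts the peroxide could therefore resemble inhibition, but your assumptions already exclude scavenging, optical interference and effects on protein kinase C.

Cell death could also lower the signal, since dead cells make no burst. To shift the midpoint appreciably, the compound would have to kill a substantial fraction within two and a half hours, which is hard to reconcile with unchanged overnight survival at the same concentrations. A compound with no effect on Nox2 activity should give slopes like DMSO.

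A subtler question is whether the slope is proportional to peroxide production. The boronate reacts slowly, and catalase and myeloperoxidase compete for the peroxide, so only part is captured. At these low peroxide levels, however, the competing routes should be roughly first order, so the captured fraction stays similar across doses and cancels on normalisation. Probe exhaustion would compress the upper end, but 200,000 cells/mL should make, very roughly, a few tens of micromolar peroxide at most over the run. With partial capture by 100 µM probe and slopes taken from the linear phase, that distortion should be small.

Diphenyleneiodonium also inhibits other flavoproteins, so the lower control removes some peroxide unrelated to Nox2. Those sources would need to be a sizeable share of the signal to matter, and they are minor beside the phorbol-stimulated burst in differentiated HL60 cells.

The fitted half-maximal concentration should therefore closely match the concentration that halves Nox2 activity in these cells, within ordinary assay error, provided that 0.1–10 µM brackets the midpoint. Report it as a cellular IC50 under these conditions, which need not equal the binding affinity for the isolated enzyme.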